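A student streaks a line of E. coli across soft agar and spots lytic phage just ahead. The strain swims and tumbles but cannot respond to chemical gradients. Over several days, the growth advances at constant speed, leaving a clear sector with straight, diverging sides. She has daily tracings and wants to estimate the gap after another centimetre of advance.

The strain cannot respond to gradients, so its front advances through growth and random swimming alone. That makes ordinary geometric extrapolation appropriate. Straight edges mislead when chemotactic cells follow uneaten attractant into the killed region, turning the flanks inward until they meet. Leftover attractant cannot steer these cells.

Let the front advance at speed v, and let each end of the gap move sideways at speed u. In time t, an edge moves vt forward and ut outward. Constant speeds therefore trace a straight line whose angle θ to the direction of advance satisfies tan θ = u/v.

Both edges contribute to the width, giving w = w₀ + 2ut, where w₀ is the present gap. Substituting the extra distance Δx = vt gives w = w₀ + 2Δx tan θ.

She should measure the gap at the front on each tracing, regress it against front position, and extend the line by one centimetre. The slope estimates 2 tan θ, and variation among replicate plates supplies the uncertainty.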